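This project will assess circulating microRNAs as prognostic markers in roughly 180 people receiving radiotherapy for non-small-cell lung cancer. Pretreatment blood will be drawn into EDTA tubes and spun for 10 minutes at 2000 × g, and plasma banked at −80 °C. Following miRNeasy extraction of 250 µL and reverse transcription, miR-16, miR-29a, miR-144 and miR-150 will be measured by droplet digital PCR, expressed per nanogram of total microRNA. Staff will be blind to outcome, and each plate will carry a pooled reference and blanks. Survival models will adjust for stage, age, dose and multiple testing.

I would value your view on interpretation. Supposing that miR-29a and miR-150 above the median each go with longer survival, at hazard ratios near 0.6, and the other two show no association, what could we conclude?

Haemolysis deserves a thought in any plasma microRNA study, because ruptured red cells release a great deal of microRNA. Here it could also enlarge the total used as the denominator, making miR-29a and miR-150 appear lower. To create the survival associations, however, it would have to be more common in patients who die sooner, even after adjustment for stage, age and dose. Damage during collection is largely a matter of chance, and so would tend to weaken an association.

The panel also provides its own check. Both miR-16 and miR-144 are abundant in red cells, whereas miR-29a and miR-150 are not characteristic red-cell microRNAs. If haemolysis were driving the result, the red-cell pair should be the ones most clearly associated with survival. You suppose the opposite pattern, so haemolysis is not a credible explanation.

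Blinding, plate references and correction for multiple testing further support taking the findings at face value. With about 180 patients, precision will depend on the number of deaths, so give confidence intervals with the hazard ratios.

You could conclude that higher pretreatment plasma miR-29a and miR-150 are each associated with longer survival in this cohort, with a roughly 40% lower hazard of death after adjustment for stage, age and dose. There would be no evidence of prognostic value for miR-16 or miR-144. The two positive markers would be sound prognostic candidates, ready for validation in an independent cohort.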